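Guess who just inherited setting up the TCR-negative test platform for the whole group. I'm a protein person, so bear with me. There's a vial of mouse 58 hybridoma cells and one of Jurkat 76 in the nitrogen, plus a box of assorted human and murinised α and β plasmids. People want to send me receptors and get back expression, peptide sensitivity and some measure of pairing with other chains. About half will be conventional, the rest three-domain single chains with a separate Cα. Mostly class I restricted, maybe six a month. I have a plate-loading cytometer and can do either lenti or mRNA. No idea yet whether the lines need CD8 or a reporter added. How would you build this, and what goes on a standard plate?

I'd build it on Jurkat 76, which accepts human and murinised receptors, using lenti for permanent additions and mRNA for submissions. It needs CD8αβ for class I work. Add an NFAT reporter if you like, but CD69 works straight away. Confirm that it's mycoplasma-free and surface CD3-negative until given a TCR, then sort and bank. Keep 58 for mouse receptors, adding mouse CD8 and reading IL-2.

Start with 5 µg of each mRNA per 5 million cells in 200 µl, plus a fluorescent tracer, and optimise the pulse using GFP. Stain the next day. Use lenti when you need stable expression.

Each plate gets mock cells, a reference receptor in both formats, and CD3, Vβ and multimer stains. For sensitivity, run duplicate tenfold peptide dilutions from 10 µM to 1 pM, plus no peptide and irrelevant peptide, for 6 to 16 hours at 1:1 with dye-labelled presenters. T2 cells suit HLA-A2, and HLA-transduced K562 cover other alleles.

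For pairing, express each conventional chain alone and with two or three unrelated partners from your box, after sequencing them. CD3 rescue shows that they can pair. Test single chains alone, with Cα, and with human α replacing Cα (murinised α exaggerates pairing with mouse Cβ). A lone α overstates mispairing, so add a competing full-length β from another Vβ family and score the single chain's remaining Vβ, not CD3. There's no established cutoff, so compare replicates against your reference. Check that multimer binding survives α, β and Cα together. For finalists, abolish binding with a CDR3α mutation and add parental α. Restored binding reveals Vα replacement, which needs confirming in primary T cells.

Report expression and EC50 relative to the reference, and match constant regions where possible, since murinisation alone boosts expression.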